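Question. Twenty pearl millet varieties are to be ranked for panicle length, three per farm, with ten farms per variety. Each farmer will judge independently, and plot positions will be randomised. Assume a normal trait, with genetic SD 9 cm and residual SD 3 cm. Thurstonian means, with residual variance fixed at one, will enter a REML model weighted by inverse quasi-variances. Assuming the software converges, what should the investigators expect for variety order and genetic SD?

Model answer. Soil gradients should favour no variety systematically, as positions are randomised.

What matters is that an estimate's weight is tied to its extremeness. In rank data, only unexpected outcomes put a limit on a lead or a deficit. Outlying entries produce few such outcomes, so they are measured badly and downweighted, and the variance is calculated mainly from ordinary entries.

Here the longest and shortest panicles may go through all ten farms without an upset. The order should be broadly right, but the genetic SD will tend to fall below its true value of three residual units, understating the variation available to breeders. Convergence gives no protection, since software can stop at a large value where no finite estimate exists.

Two-stage analysis runs low in this way when genetic SD is around twice residual SD or more and replicates are few. Even 30 farms per variety, generally adequate for smaller ratios, may fall well short, and more than 100 may be required. The investigators should gauge the shortfall by simulating their design, keep all 20 varieties, and increase replication accordingly. If limited to ten farms each, they should present only the order.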